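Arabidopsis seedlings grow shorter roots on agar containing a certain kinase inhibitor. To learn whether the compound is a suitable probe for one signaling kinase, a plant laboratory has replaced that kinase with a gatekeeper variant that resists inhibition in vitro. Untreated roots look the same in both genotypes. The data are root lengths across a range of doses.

Most people would first compute R = EC50(variant)/EC50(wild type), expecting R > 1. But suppose growth requires a signal S = T + B, from target and backup. Halving T leaves growth normal if B fills the gap. A drug inhibiting both now removes less T, raising R, but more B, lowering it. Hence R can land at or below one.

So measure T as drug-free substrate phosphorylation per unit of enzyme. Then separate the terms by plating a selective backup inhibitor and, separately, a backup-sparing target inhibitor that the variant resists. Hypersensitivity to only the former suggests compensation. This model is lightly tested, so check that restoring T removes the hypersensitivity.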